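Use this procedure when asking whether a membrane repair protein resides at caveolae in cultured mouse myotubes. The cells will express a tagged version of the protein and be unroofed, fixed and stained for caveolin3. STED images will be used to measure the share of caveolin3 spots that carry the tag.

1. Do not assign a location from partial overlap. In unroofed fibroblasts, caveolar EHBP1 overlaps about a fifth of caveolae, and an overexpressed dynamin2 mutant can almost match it while mainly occupying clathrin sites. Myotubes may give different percentages and need their own comparison.

2. Add clathrin as a third color to see whether the protein sits there. Thermo Fisher MA1-065 at 1:2000 is a starting recipe.

3. Score several hundred individual caveolae far from clathrin in several myotubes. Try a 150 nm edge separation first, to limit any contribution from neighbors.

4. Score same-sized, caveola-free patches equally far from clathrin. These supply the chance baseline on which the interpretation depends.

5. Proceed if caveolae clearly exceed that baseline. If they do not, record no detectable association away from clathrin, leaving overlap near it unsettled.

6. Stain the endogenous protein and correlate STED with platinum replica electron microscopy, because replicas identify caveolae by structure. Enter the protein as caveolar only when both support the assignment.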